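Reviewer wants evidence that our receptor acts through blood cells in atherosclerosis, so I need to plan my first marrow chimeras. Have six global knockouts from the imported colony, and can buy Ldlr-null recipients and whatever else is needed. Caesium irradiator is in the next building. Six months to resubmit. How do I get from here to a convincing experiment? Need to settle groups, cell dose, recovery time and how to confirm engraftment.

Transplant knockout or wild-type marrow into Ldlr-null recipients, allow four weeks' recovery, then feed western diet for ten to twelve weeks. Starting within a month leaves about six weeks for analysis and writing. Arrange animal approval, irradiator access and transport now, and check the imported colony's background with a SNP panel, since incomplete backcrossing to B6 risks rejection and confounding.

Order 30 to 36 female recipients to transplant at about eight weeks old, giving 15 to 18 per group. If your donors are male, buy males instead. Use three or four donors per genotype, ideally with wild-type littermates as controls, and reserve the remaining knockouts. Each should yield roughly 40 million cells from femurs and tibias. Mix the groups within cages and record which donor each mouse received. Reciprocal chimeras are only needed to test a contribution from other tissues.

Give two doses of about 5 Gy, three to four hours apart, checking against the facility's established B6 dose. Within 24 hours, inject 5 million filtered marrow cells intravenously in 150 microlitres of PBS, using your best tail vein injector. Provide sterile cages, wet food and antibiotic water per your vet, and monitor weight closely for three weeks. Graft failure usually shows in the second week.

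At four weeks, measure chimerism by qPCR for the wild-type and mutant Ldlr alleles in blood, against known mixtures, aiming for about 90% donor or better. This works in both groups, whereas CD45 won't distinguish standard B6 strains. Also show loss of your receptor in leukocytes. If engraftment is borderline, wait two more weeks and retest.

Use a diet with 21% fat and 0.15 to 0.2% cholesterol. Make blinded aortic root lesion area the primary endpoint, supported by en face staining and macrophage content. Measure cholesterol, weight and blood counts too, since the reviewer will ask whether those explain any difference. Book histology now, as sectioning is where this schedule is likeliest to slip.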